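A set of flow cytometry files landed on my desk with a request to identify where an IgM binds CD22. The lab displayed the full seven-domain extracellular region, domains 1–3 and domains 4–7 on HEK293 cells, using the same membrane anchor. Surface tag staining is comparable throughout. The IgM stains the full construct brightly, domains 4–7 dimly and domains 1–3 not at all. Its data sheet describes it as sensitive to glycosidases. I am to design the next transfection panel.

Staining of nested constructs need not follow their sequence content: an antibody may ignore a long construct and brightly stain one domain taken from it, in the very same cell line. Altered exposure or glycan processing might explain that, though examples are few and neither cause is proven. Splitting only domains 4–7 could therefore send me after the wrong end.

My panel will display each of the seven domains alone, next to the three existing constructs and untransfected cells. I will keep the antibody as IgM and compare cells at matched surface tag levels.

For any positive domain, the following round will disable every N-linked site in turn, whether it carries complex or oligomannose glycans. I will titrate the IgM and divide each mutant's curve area by that of its parent to find the losses.

Even a clean loss gives me only a lead, since full CD22 may not need that glycan for recognition. Before naming an epitope, I will test single and combined knockouts, and deletion of the domain, in the seven-domain construct.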